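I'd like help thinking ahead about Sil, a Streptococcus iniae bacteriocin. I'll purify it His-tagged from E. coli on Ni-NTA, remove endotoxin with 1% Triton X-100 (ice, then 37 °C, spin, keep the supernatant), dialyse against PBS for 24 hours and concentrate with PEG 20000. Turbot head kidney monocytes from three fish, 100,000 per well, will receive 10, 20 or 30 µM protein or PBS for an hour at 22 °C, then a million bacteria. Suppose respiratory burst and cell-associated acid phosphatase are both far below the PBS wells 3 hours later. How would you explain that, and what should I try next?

The likeliest explanation is that leftover Triton X-100 has lysed your monocytes, so the result would say nothing about Sil. Remake the protein before going further.

The ice and 37 °C method needs Triton X-114, which separates into a detergent phase above roughly 23 °C. X-100 clouds only at about 65 °C, so your spin leaves essentially all of it in the supernatant, along with the endotoxin. Dialysis removes it poorly because most is in large micelles, and PEG then concentrates it with the protein. Roughly 0.01–0.02% permeabilises cells, so even a twentyfold dilution into the wells could be lethal. Lysed cells make no respiratory burst and lose their acid phosphatase, explaining both readings. Detergent would also rise with protein dose, while the PBS wells receive none.

Check the current preparation with trypan blue after an hour on cells. Then purify afresh using X-114 followed by detergent-adsorbing beads, or an endotoxin-removal resin. Repeat with a viability readout and an identically processed empty-vector preparation. Suppression in living cells, absent with that mock, would implicate Sil.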